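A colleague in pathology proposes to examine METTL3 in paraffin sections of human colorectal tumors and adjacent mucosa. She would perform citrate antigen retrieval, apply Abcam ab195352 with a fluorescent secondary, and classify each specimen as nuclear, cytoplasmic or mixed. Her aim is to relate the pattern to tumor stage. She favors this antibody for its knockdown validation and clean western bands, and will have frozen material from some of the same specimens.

The antibody choice needs revising. In cultured cells, ab195352 has both of those credentials and still leaves cytoplasmic METTL3 nearly invisible by immunofluorescence. It remains an open question whether sections behave likewise, and citrate retrieval cannot be relied on as a cure. If the failure carries over, mixed tumors will be filed as nuclear, obscuring any relationship with stage.

She should start from Proteintech 15073-1-AP at 1:100, which reveals both pools in culture, and verify it in her material. Control and METTL3-knockdown cell pellets, embedded and processed like the specimens, will show whether its cytoplasmic staining depends on METTL3. A pellet of cells expressing Myc-tagged METTL3, stained with anti-Myc, would be a useful extra comparison if available.

She should also blot nuclear and cytoplasmic fractions of the matched tissue, checking purity carefully because freezing can damage nuclei. Either antibody serves for this. A convincing band in clean cytoplasm overrules a blank section.

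I recommend piloting 15073-1-AP with these controls, then scoring the cohort with the verified stain.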